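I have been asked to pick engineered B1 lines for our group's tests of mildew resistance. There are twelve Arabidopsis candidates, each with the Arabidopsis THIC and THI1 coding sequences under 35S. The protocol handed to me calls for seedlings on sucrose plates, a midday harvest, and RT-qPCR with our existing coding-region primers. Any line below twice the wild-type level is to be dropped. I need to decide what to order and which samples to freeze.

Both genes are in the same plants, and our primers cannot tell the added copies from the resident ones. With that combination, totals can sit at wild-type levels in seedlings whose free thiamin is up more than tenfold. The twofold cutoff could remove exactly the lines we want.

Is the plant cutting back its own transcripts to balance the extra ones? I think it most likely is. Thiamin pyrophosphate represses native THIC through a riboswitch in the 3′ untranslated region, which our construct lacks. I could not name the route by which native THI1 would drop.

I need a transgene-specific primer pair for each gene, run beside the existing pairs, with no signal in wild type. I also need tissue from the same plates for LC-MS/MS of thiamin, its monophosphate and its pyrophosphate, since expression will not tell me how much vitamin accumulates. I will record free thiamin and total B1 separately.

I am ordering the primers, freezing paired samples and removing the cutoff. Measured vitamers will decide which expressing lines enter the mildew tests.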